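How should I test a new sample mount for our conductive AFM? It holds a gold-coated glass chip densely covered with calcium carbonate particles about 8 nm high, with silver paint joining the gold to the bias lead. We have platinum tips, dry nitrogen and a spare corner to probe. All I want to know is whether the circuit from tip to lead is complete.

Scratching the deposit is the obvious concern, but you have a corner to sacrifice. Your probe will sit very near the underlying conductor, where current needn't reflect the object being touched. Leakage of unknown cause can make particles seem conductive up to about 20 nm. Labs' findings vary, so for claims about particles you would check where insulating and conducting references diverge on your setup.

Your question, though, doesn't depend on how current crosses that gap. Whether it passes through a particle or leaks to the gold, it must return through the paint and lead.

Just do a normal continuity test. Record a sweep with the tip withdrawn, then land at several spots in the corner and repeat. A clear slope that appears only in contact shows that the circuit is complete. If none appears, scrape through to the gold and retry before inspecting the tip and paint.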